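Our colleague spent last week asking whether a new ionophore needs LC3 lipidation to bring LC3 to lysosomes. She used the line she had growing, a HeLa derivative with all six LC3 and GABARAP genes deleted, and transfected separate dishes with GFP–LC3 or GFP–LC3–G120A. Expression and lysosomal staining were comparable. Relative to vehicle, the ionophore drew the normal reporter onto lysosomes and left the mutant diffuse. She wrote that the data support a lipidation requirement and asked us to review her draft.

A tagged LC3 mutant shares its target membranes with whatever untagged LC3 the cell makes. In wild-type cells, that includes lipidated LC3, which may be recruited preferentially and hide the mutant's ability to bind. With an unfamiliar stimulus, a reviewer would then ask for both reporters in ATG5 knockouts before accepting a requirement.

Her cells, however, have no endogenous LC3 or GABARAP proteins, and the reporters went into separate dishes. In the mutant dishes, G120A is the only LC3 present, and it cannot be lipidated. There is no lipidated LC3 to keep it off the lysosomes, so its diffuse appearance can be read in the usual way. The normal reporter shows that the stimulus works in this line, and the staining shows that the target membranes are there.

She should finish the analysis as planned, subtracting vehicle from treated lysosomal puncta per cell for each reporter and comparing those differences across independent experiments. Her conclusion stands for this ionophore in these cells, without an additional knockout.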